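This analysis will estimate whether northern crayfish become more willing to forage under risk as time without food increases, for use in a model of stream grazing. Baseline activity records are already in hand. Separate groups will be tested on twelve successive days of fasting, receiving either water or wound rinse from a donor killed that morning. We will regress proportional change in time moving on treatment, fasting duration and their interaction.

Every fasting duration has its own donor, so weak cue could masquerade as hunger-driven boldness. We will therefore replace daily preparation with rinse pooled once from three donors, using a quarter as many animals. Daily portions will be frozen immediately at −20°C, where activity persists for about a month, and diluted after thawing to one donor per liter. Because experience with freezing varies among laboratories, and fading would also resemble boldness, we will test fed crayfish with cue and water throughout. We will interpret the interaction only if that contrast holds steady.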